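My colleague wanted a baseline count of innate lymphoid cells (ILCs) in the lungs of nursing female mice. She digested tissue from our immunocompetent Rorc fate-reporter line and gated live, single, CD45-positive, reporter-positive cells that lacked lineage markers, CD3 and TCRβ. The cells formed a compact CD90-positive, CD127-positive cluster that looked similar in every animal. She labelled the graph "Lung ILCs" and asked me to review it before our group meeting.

That graph could overstate ILCs roughly twofold to fivefold. Abundant αβ T cells share the reporter, CD90 and CD127, and some lose surface CD3 and TCRβ together. Limited evidence suggests they can occupy about 40–80% of such gates, however tidy the cluster.

She should stain fresh samples with CD5 in a separate channel, because these T cells keep it. Using a fluorescence-minus-one control and her samples' T cells to place the cutoff, she should retain only CD5-negative events in each mouse. Until then, her label should list the markers and warn that many cells may be T cells.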